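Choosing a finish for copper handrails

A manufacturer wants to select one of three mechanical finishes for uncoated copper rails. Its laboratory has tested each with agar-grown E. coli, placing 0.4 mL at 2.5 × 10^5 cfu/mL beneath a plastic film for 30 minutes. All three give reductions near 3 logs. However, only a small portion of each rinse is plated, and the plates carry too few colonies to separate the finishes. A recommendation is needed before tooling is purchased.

Raise the inoculum density while keeping the pre-culture method and contact time unchanged. On wet metallic copper, the log reduction of E. coli appears roughly constant between 10^5 and 10^9 cfu/mL, so more cells yield proportionally more survivors. Balancing cellular binding capacity against copper release suggests otherwise, but can understate killing by two logs or more. Continued ion release and contact killing are possible, untested explanations.

1. Settle the pre-culture first, because it matters much more than density. Liquid-grown cells are harder to kill, so obtain extra cells by harvesting more agar plates. Use 1/500 nutrient broth for every suspension.

2. Incubate inert controls for as long as the copper, and calculate R = log10(control count / copper count).

3. Select the density using survivors = density × film volume × 10^(−R). With 0.4 mL and R = 3, a suspension of 2.5 × 10^7 cfu/mL should leave 10,000 survivors.

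4. Test low, intermediate and high densities together, using at least three independent cultures. Regress R on log10 density and see whether the slope's confidence interval excludes a change that would affect the choice of finish. Coupons without survivors give lower bounds on R. Earlier runs are poor comparators, since R can move by about a log between experiments.

5. If a different R is needed, choose the exposure from a time course on fresh, identically handled coupons.

6. Verify that recovery stops the killing. A small inoculum should survive equally well in saline, fresh recovery medium and recovery medium pre-incubated with copper. Full-strength nutrient broth is a reasonable candidate.

Then compare the finishes within the same runs, reporting the raised inoculum as a modification of ISO 22196. Step 4 is necessary because the evidence is limited and results differ among laboratories. Do not assume the same behaviour for other organisms, dry assays, copper salts or coatings with little active agent.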